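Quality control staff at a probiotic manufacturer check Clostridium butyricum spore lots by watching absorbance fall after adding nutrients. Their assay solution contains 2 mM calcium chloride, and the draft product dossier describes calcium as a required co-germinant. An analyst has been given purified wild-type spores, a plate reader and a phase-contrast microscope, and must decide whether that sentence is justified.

**1. Which step matters most?** The analyst should prepare the comparison solution by leaving out CaCl2 while keeping its trace calcium, using neither chelator nor resin. In C. difficile, low-micromolar calcium appears necessary, probably as a cofactor, while co-germinant activity takes hundreds of micromolar or more. Exhaustive removal eliminates both functions, so it could falsely endorse the dossier.

**2. How can a trace requirement be examined here?** It cannot be assumed in another species. Use additional wells spanning 0–50 µM EGTA, crowded around 2–10 µM, and extend the series if necessary. Choose the least EGTA that suppresses most germination. Compare unamended wells with that dose, equimolar CaCl2, and their combination. At least partial restoration supports a trace role if calcium by itself gives no boost. A boost leaves the roles unresolved.

**3. What could be written if unsupplemented spores germinate?** Once microscopy confirms phase darkening, the analyst can write that added calcium is unnecessary. Calcium independence remains unproven because traces are present. Wild-type spores also release calcium, so excluding a signal between neighbors requires dipicolinate-free spores.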